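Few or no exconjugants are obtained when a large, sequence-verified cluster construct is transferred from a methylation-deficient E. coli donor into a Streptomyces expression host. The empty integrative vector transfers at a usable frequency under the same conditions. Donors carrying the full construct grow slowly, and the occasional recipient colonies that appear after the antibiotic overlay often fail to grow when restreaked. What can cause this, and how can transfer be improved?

The likeliest cause is that the construct burdens the donor, which then loses it, rearranges it or mates poorly. Large inserts also transfer less efficiently, and colonies that fail on restreaking are often background that survived the overlay. Alternatively, the cluster's product may kill true exconjugants.

Start with fresh donor transformants, grow them at 30 °C under full selection, and check the plasmid by digestion from the actual mating culture. Harvest at an OD600 of 0.4 to 0.6 and wash twice. Mix with about 10⁸ spores, heat-shocked at 50 °C for ten minutes, and plate several donor ratios on mannitol soya agar with 10 to 20 mM MgCl₂. Overlay after 16 to 20 hours with nalidixic acid and the selective antibiotic, and allow seven to ten days.

Include a recipient-only plate and test colonies by PCR for an integration junction. Growth on that control, or absent junctions, suggests escape from selection. Genuine integrants that subsequently die suggest toxicity, particularly if a version lacking a core biosynthetic gene transfers well. In that case, express the resistance gene in the host beforehand or make the cluster inducible.

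If donors remain sick, use a single-copy BAC or triparental mating. Streptomyces lividans is a useful fallback because it accepts methylated DNA, allowing a healthier DH10B donor or protoplast transformation.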